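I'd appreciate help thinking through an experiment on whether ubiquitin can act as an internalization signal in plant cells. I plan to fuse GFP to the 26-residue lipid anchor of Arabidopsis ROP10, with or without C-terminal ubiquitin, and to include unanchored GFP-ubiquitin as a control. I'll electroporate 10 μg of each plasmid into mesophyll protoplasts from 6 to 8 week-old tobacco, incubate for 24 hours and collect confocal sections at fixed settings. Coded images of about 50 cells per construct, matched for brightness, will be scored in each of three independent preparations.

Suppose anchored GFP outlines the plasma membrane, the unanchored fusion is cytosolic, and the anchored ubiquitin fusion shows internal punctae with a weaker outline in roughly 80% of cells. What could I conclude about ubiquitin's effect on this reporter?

The informative comparison is between the two anchored constructs. The anchor alone delivers GFP to the plasma membrane, and adding ubiquitin shifts signal from the outline into punctae. The cytosolic control argues against GFP-ubiquitin simply aggregating or binding organelles by itself, while brightness matching and coded scoring make expression level and observer bias unlikely explanations.

Could removing the wall have disturbed trafficking enough to produce this? All three constructs experience the same preparation, so generally increased membrane uptake should also draw anchored GFP inside, yet it stays at the surface. Protoplasts may differ from leaves in trafficking rates, but the difference between your constructs would still depend on ubiquitin.

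With that pattern in roughly 80% of cells across three preparations, you could conclude that adding ubiquitin is sufficient to redirect much of this reporter from the plasma membrane to internal punctae in tobacco protoplasts, and that the effect requires membrane anchoring. That is the result expected if ubiquitin acts as an internalization signal.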